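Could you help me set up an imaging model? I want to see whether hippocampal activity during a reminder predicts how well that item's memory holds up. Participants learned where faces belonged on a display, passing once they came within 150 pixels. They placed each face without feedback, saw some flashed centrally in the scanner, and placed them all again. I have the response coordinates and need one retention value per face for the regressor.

Use the distance between each face's pre-scan and post-scan placements, sqrt((x2 − x1)² + (y2 − y1)²), with smaller values meaning greater stability. Your pass mark lets people retain slightly mistaken positions, which reminders presumably reactivate. Target error, even baseline-adjusted, can make a memory that wandered around the target look perfectly preserved.

Exclude likely pre-scan guesses. Across all remaining faces, confirm that this distance averages below final target error for most participants, and otherwise use error. Report a separate accuracy model too, since stability is not correctness and the sensitivity gain is uncertain.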